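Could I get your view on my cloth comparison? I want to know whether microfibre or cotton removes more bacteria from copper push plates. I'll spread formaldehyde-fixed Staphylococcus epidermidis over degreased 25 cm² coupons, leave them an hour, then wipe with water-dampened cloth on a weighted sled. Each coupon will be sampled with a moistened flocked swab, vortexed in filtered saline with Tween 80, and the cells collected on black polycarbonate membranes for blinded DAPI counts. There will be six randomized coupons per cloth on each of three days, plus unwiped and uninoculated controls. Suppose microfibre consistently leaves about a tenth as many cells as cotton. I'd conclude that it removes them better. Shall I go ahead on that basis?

My first thought is about the copper, because surface sampling usually assumes that the coupon leaves the cells alone. Copper kills bacteria quickly, so a colony count could confuse killing with removal, especially if one cloth left the metal wetter. Your cells are already fixed and you count them directly, so loss of viability cannot produce the difference.

Copper could still damage DNA or dim the DAPI signal. However, both groups spend the same hour on the metal, fixation helps preserve the cells, and staining happens after they have been washed into saline. The unwiped coupons will show whether plenty of countable cells survive that exposure. To create a false tenfold advantage, the brief difference in dampness after wiping would have to make roughly nine in ten remaining cells invisible on the microfibre coupons alone, which seems unlikely.

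I also wonder about recovery, since a swab never lifts everything. The surface, swab and detergent are the same in both groups, though, and although wiping may leave the most firmly attached cells behind, I see little reason for recovery to differ tenfold between cloths. Cotton can shed fluorescent lint that might inflate its counts, but fibres look quite different from round cocci about a micrometre across, and the uninoculated coupons give you a background reference.

Finally, fixed cells on degreased metal may stick differently from live cells in fingerprint grease. That limits how far the exact ratio carries over to plates in daily use, but both cloths face the same task under the same load.

I would go ahead as planned. I am fairly confident that a consistent tenfold difference would mean microfibre removes these cells better under your conditions, with little risk that copper chemistry explains it.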